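An old mouse whose ears still emit nearly youthful sounds seems to have kept the outer hair cells that generate them. In fact, many cells at the matching places in the cochlea can be gone. The reason is unsettled; possibly the survivors suffice, or distant cells contribute.

A bacterial sensor kinase can deceive similarly. A mutation may cripple its ability to phosphorylate itself while a reporter in the cell responds normally, because the leftover activity drives the whole response. In both cases, normal output coexists with heavy loss upstream.

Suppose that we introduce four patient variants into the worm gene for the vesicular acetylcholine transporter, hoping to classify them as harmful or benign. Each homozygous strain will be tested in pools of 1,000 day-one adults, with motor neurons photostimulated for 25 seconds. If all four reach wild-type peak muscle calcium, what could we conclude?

The classification would rest on a signal several steps beyond the altered protein, and such signals can hold steady until very little activity remains. Vesicle loading stands where hair cell number and kinase activity stood, while the calcium peak matches the emissions and the reporter. We could conclude only that muscle reaches its normal peak. Calling the variants benign might dismiss one that nearly abolishes evoked currents.

Loading mutants can keep normal peaks, probably because their muscle becomes more excitable, and reveal themselves by tiring earlier. So although the ear and the kinase call for a different assay, here we can begin by extending the same one. Keep the light on for about 120 seconds, in at least three independent replicates. Subtract the blue-light offset, divide each trace by its own peak, and plot variant minus wild type. Negative values after roughly 20–25 seconds indicate fatigue. Follow up those variants by electrophysiology, since trace shape alone cannot identify the faulty step.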